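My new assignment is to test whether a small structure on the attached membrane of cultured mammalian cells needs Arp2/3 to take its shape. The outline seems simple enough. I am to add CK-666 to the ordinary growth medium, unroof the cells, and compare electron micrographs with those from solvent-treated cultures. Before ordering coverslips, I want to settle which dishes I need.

Ordinary medium contains serum, and at 2–10% enough branched actin outlasts the drug to hide a real dependence. My test dishes therefore need roughly 18 hours at 0.1% serum, followed by 4 hours with 200 µM CK-666 at that same level. Starving cells can alter membrane structures too, so my solvent dishes must follow the identical schedule, with a fed set alongside. Before measuring shape, I will tally the structures touching branched networks in every group's micrographs. Unless treatment has made those contacts uncommon, I cannot trust a finding of no effect.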